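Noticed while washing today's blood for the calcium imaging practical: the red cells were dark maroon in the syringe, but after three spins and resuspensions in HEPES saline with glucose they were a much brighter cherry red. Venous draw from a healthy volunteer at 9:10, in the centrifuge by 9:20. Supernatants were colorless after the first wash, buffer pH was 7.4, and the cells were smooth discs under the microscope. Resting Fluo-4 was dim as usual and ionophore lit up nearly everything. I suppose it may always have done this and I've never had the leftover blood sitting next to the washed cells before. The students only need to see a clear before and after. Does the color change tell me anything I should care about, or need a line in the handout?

No, nothing is wrong. This is just hemoglobin picking up oxygen. Venous blood is dark because it is partly deoxygenated, and three resuspensions in buffer exposed to air bring it close to full saturation, which turns it cherry red. Dilution makes it look lighter too. It will have done this every time, and you only noticed today because you had the two side by side.

The things that matter all look right. Colorless supernatants mean no appreciable hemolysis, the cells kept their shape, and dim resting Fluo-4 with a strong ionophore response is exactly the before and after the students need. You can carry on with the preparation as it is.

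The handout only needs a line if they will see both the whole blood and the washed cells. In that case I'd write, "Washed cells look brighter red because their hemoglobin binds oxygen from the air; this is unrelated to the green calcium signal."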